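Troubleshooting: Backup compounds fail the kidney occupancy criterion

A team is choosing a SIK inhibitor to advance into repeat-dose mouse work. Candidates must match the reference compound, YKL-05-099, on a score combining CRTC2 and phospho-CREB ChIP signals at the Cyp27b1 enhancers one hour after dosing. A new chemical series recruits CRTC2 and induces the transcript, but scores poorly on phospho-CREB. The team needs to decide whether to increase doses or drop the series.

Likely cause: The score may reward hormone release. YKL-05-099 can elevate parathyroid hormone (PTH), which drives CREB phosphorylation upstream of SIKs. A candidate that simply inhibits its target could therefore trail severalfold on phospho-CREB.

Action: Suspend the ranking and profile serum PTH and the opposing hormone FGF23 for each compound. Cover 0.5 to 24 hours, especially hours one to three. Evidence for the PTH surge is inconsistent between laboratories, so establish it locally. Routine blood chemistry can miss it.

Repeat the ChIP with matched vehicles, PTH, the reference and an unrelated inhibitor that leaves your PTH measurements flat, possibly SK-124. Optimize collection separately, starting around 30 minutes for PTH. Express normalized enhancer density as treated over vehicle, watching for low raw counts.

Decision: If both inhibitors recruit CRTC2 but phospho-CREB accompanies only elevated PTH, remove phospho-CREB from the potency score. Rank provisionally on CRTC2 and on transcript induction at three to six hours. Confirm with PTH receptor blockade, because potency or off-target differences could also explain the gap.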